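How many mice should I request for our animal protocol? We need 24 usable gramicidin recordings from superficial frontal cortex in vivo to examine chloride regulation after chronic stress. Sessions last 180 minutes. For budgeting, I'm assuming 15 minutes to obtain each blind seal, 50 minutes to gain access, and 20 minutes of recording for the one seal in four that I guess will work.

Fix the 50-minute wait first, because it inflates your request. Use gramicidin freshly mixed to 80 μg/mL at 37 °C, and abandon patches whose series resistance exceeds 100 MΩ after 10 minutes. Good ones perforate by then, and the others reportedly remain useless, costing you 40 needless minutes each.

On your assumptions, one success then takes 4 × (15 + 10) + 20 = 120 minutes instead of 280. That means about 16 mice rather than 38, before losses. The cutoff comes from limited experience, so check perforation times and your success rate in the first animals.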